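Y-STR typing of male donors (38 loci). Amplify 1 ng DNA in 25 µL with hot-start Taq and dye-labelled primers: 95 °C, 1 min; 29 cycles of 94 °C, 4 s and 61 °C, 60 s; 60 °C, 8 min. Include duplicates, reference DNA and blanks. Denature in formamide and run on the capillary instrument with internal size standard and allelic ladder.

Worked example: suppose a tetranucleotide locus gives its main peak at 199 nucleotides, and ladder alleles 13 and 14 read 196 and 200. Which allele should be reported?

Let's follow one labelled strand. Taq copies it to the end and then, more slowly, adds an untemplated A. The ladder fragments carry that extra base, so an allele 14 strand that missed it would run at 199. Could most of our strands have missed it? They spend a minute at 61 °C each cycle and eight more minutes at 60 °C, and 1 ng of input should not overload the enzyme. We might see a small shoulder, but a dominant unadenylated peak is unlikely. We would also expect a companion at 200 and similar splitting or shifting in the reference DNA at that locus.

Next our strand is denatured in formamide and enters the capillary. Could it simply migrate a base early? It travels with the size standard, under the same conditions as the ladder, and sizing normally holds well within half a nucleotide. Drift that large should show in other peaks too.

So we take the length as real: three bases beyond allele 13 and one short of 14. With a clean peak, a matching duplicate and a correctly typed reference, we report the microvariant 13.3.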